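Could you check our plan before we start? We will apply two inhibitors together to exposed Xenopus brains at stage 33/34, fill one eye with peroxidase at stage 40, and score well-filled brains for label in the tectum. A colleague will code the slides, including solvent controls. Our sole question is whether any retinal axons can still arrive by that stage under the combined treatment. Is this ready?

Observer bias is the usual objection to scoring by eye, but your coded slides deal with it.

More interesting is that a few successes give a full score, which can disguise heavy losses. Trypanosomes, for example, grow normally after losing most of an essential mitochondrial enzyme. Likewise, a tectum can be innervated although many axons have stalled at the turn, which is why tests of normal guidance need the greatest width beyond the turn divided by the width at it.

That error requires someone to read arrival as evidence of an intact tract. You ask only whether any axons arrive, and a thin projection answers that as well as a thick one. Run it as planned, and report the proportion of brains with tectal axons in each group.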